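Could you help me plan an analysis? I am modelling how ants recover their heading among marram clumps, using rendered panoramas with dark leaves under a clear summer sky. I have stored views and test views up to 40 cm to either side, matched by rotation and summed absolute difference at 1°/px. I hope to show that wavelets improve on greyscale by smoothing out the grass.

Those dark leaves against bright sky will dominate your greyscale differences, while wavelet details cancel uniform sky automatically. Wavelets could win for that reason alone.

Export the sky mask, zero those pixels in both sets of views, and keep everything else, including bright sand. Verify that sky-to-terrain contrast falls. Pixels may then climb from about worst to rival edges and pass wavelets, though dunes need their own check. Claim an improvement only over that baseline. Finally, run 0.5, 1, 2 and 4°/px. I would expect wavelets to profit from the finest detail, with smoothing hurting them.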